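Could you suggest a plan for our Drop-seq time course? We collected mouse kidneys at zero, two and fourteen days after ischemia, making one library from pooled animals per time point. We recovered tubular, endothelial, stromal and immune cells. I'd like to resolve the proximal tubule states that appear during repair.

A library artifact tends to move the same genes in unrelated cell types, and in your design it would masquerade as a repair stage. Before isolating tubules, compare each pair of libraries within every lineage. Note genes changing over twofold in a common direction throughout, sparing coherent injury programs. Omit the remainder from your variable genes, together with your standard list, Gm42418, Malat1, and the easily overlooked Cmss1 and Cdk8. That pair is suspect on observational grounds only, so cluster both ways and favor states that retain meaningful markers.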